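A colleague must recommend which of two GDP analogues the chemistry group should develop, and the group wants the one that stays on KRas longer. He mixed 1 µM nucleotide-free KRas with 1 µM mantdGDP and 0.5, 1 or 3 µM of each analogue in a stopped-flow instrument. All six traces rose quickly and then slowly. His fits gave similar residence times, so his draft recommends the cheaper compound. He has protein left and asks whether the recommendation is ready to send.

Most people would start by fitting two binding reactions and taking 1/koff as the residence time. That assumes the extra slow rise comes entirely from analogue release. However, roughly 20–30% of nucleotide-free KRas can behave as though it cannot bind until it slowly changes state. If that change is slower than replacement, it could make both analogues look longer-lived and more alike than they are. All six traces contain analogue, so the recommendation should wait for these steps.

1. Record 1 µM KRas with 1 µM mantdGDP alone, matching the preparation, the millimolar Mg²⁺ concentration and the longest recording time. This is the decisive measurement.
2. Fit it to one-step binding by numerical integration and look for a rise beyond the predicted hyperbolic tail. A good double-exponential fit is no evidence either way.
3. Write R + M ⇌ RM for the probe and R + C ⇌ RC for each analogue. If the control has an extra rise, add N ⇌ R, where non-binding N becomes competent R at rate ka and re-forms at rate kb.
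4. In that case, begin with the protein at equilibrium, with competent fraction f = ka/(ka + kb). Use f = 0.75 and on-rates of 5 µM⁻¹ s⁻¹ as adjustable guesses. Hold the probe's off-rate near 10⁻⁴ s⁻¹.
5. Fit all seven traces to signal = offset + scale × [RM], sharing the protein and probe constants while giving each analogue its own rates. Confirm that every trace fits, including the control.
6. Recalculate 1/koff for each compound. If conversion and replacement have similar rates, check the off-rates by displacing prebound analogue with saturating probe.

The non-binding state is inferred from fits, and the resulting bias has not been measured directly, so his own control must decide whether the extra reaction belongs. Price can break the tie if the residence times still agree afterwards.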